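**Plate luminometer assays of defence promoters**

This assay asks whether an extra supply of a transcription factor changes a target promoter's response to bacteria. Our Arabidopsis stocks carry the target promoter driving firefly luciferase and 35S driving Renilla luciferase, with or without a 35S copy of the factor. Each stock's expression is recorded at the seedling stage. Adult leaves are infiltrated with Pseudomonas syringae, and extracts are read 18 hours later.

1. Harvest infected and mock leaves at 18 hours, because infection may lower, spare or boost 35S output. Labs differ for unexplained reasons, so test each stock.
2. Compare Renilla per unit of total protein between treatments, because a shifting reference distorts every ratio.
3. Measure the factor's combined native and transgenic RNA and protein against infection-stable references, since native induction can cancel a transcript excess.
4. Divide these levels by those in infected stocks lacking the extra copy. Claim overexpression only from this comparison, because seedling records can mislead in either direction.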